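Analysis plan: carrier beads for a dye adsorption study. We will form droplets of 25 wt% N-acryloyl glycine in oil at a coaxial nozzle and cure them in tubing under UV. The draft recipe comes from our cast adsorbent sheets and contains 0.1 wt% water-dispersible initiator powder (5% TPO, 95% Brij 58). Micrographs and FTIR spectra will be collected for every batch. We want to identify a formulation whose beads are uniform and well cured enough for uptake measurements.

The sheet loading will not be carried over. The powder is mostly surfactant, and 0.1 wt% can lower interfacial tension enough to turn dripping into jetting, which no sheet test reveals.

We will screen tenfold dilutions by photorheology and adopt the lowest loading that gels reliably. The default is 0.001 wt% powder, prepared by dispersing 10 mg in 10 g of water and using 10 mg of that stock per gram of aqueous phase. Cure will rest on keeping the monomer at 25 wt%, near pH 3 without calcium, and on exposure. Illuminated volume divided by total flow will start near 20 minutes and be at least ten film gel times.

For each batch, we will size about 100 beads in oil and check conversion by FTIR. Acceptance requires a diameter standard deviation below 10% of the mean. Small, variable beads will prompt less powder or slower flow. Debris or turbidity will prompt longer exposure before any extra powder.

Because the default rests on limited evidence, we will repeat the sizing after any change in loading.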